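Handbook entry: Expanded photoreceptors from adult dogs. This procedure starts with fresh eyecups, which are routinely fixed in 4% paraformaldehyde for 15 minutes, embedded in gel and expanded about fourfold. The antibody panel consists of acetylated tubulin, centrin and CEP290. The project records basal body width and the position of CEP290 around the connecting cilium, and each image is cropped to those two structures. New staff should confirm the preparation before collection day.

Every measurement here lies within the basal body or connecting cilium. Dog retina needs roughly a day of fixation when outer segments must survive expansion, but this project does not use them.

1. Fix for the usual 15 minutes, because that adequately preserves both target structures.
2. Anchor, gel, denature and expand as usual, since these targets need no special handling.
3. Divide final gel diameter by initial diameter to confirm roughly fourfold expansion.
4. Check that centrin lies inside the axoneme and CEP290 outside, which indicates normal organization, and take your measurements.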